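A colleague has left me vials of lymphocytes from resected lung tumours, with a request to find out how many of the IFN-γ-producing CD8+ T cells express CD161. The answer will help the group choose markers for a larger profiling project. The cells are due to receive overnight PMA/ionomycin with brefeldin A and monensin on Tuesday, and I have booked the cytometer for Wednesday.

By Wednesday, much of the surface CD161 will be gone, apparently internalized, so ordinary surface staining would miss positive cells. I will fix and permeabilize with Foxp3 buffers, block Fc receptors, and only then add clone DX12 alongside anti-IFN-γ for 30 minutes at 4°C in permeabilization buffer. My answer is CD161+ producers divided by all producers within the CD8+ gate, counting internal and surface protein together. Evidence is limited and recovery may be partial, so I will try both staining orders on spare resting and stimulated cells.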